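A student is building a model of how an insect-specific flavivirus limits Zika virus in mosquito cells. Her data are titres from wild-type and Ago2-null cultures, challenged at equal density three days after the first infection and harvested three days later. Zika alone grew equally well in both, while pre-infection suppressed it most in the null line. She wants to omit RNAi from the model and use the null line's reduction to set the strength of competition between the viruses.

Question 1: Can these data justify either modelling choice?

Answer: No. Acute infection can severely injure cells that lack RNAi, and injured cells make little Zika virus. Her competition parameter might therefore mostly describe cell damage. That damage could also disguise the loss of Ago2-dependent exclusion, so omitting RNAi is unsupported.

Question 2: What measurement would supply what her controls miss?

Answer: She needs viability through day six with the first virus alone. Her cell counts preceded any late injury, and her Zika-only cultures lacked its cause. She should pair microscopy with MTT, compute 100 × infected signal / mock signal per line, and read that alongside log10(Zika-only titre / pre-infected titre).

Question 3: How should she build the model meanwhile?

Answer: She should fit overall suppression to the wild-type data, keep versions with and without RNAi, and list damage as the leading untested explanation for the null result. That result becomes usable if both lines prove comparably healthy. Evidence across viruses is thin, so she must measure the damage herself.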